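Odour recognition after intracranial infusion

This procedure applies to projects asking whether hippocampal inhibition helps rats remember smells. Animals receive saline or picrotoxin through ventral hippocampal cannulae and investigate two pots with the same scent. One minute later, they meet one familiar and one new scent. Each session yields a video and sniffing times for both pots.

Sniffing times arise from initial exposure, interest and physical state as well as memory. A supposedly subconvulsive 150 ng per side, or even 100 ng, can give most unstressed rats seizure-related signs and reduce object sampling. Suspect these effects first when preference falls.

1. Pilot the dose and reduce it if signs occur. Laboratories report mixed results with objects, and odours need their own check.
2. Observe from infusion onward, logging shakes, facial twitches, wild running, clonus and postural loss. These emerge within 5–30 minutes, when testing usually happens.
3. Exclude convulsing rats and those exploring under 5 seconds in either phase. Report everyone's signs and relate them to preference, because milder cases stay in.
4. Compare sample sniffing and line crossings between treatments, because a poorly sampled scent may never be learned.
5. Counterbalance muscimol sessions with the others, because silencing the dorsal hippocampus can impair object recognition after just one minute.
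6. Compare (novel − familiar)/(novel + familiar) between treatments. If signs or reduced sampling accompany a drop, name them and report impaired novelty preference, since forgetting remains unproven.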